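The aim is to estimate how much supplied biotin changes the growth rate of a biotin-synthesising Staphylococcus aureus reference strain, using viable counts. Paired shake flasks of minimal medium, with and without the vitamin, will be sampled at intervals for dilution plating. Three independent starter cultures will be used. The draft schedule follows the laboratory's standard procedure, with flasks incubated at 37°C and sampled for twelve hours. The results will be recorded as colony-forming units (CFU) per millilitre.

The notable detail is that every flask sits at 37°C, the optimum for a strain that makes its own biotin. Synthesis need not limit growth there, so the counts could rise in parallel even if biotin helps in cooler conditions. Counting colonies instead of reading turbidity does not change this.

The primary comparison will therefore move to 30°C, with 37°C retained as a reference and 45°C added if space permits. Findings from different laboratories conflict, so these arms will check whether the temperature dependence holds here.

Medium will be treated with streptavidin, and starters will be washed and diluted to OD600 0.0001. Flasks will receive either no biotin or 4 nM. Sampling at 30°C will extend to about 40 hours, because unsupplemented cells may need around four hours per doubling.

After consistent dispersal of clumps and plating, ln(CFU/mL) will be regressed on time over each flask's exponential phase. Doubling times, calculated as ln2/slope, will be compared within starter pairs and reported separately for each temperature, with the medium stated. Temperatures will not be pooled.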